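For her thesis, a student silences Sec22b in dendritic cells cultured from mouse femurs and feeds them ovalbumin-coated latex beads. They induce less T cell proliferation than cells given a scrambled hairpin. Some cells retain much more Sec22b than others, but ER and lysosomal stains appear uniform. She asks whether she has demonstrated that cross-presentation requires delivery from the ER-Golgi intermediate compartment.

**What could her stains have missed?**

Storage endosomes containing insulin-regulated aminopeptidase (IRAP) and syntaxin 6 may be almost gone. This is known from one hairpin only, so any loss needs a rescue control.

**Why would that change her conclusion?**

IRAP deficiency by itself makes phagosomes mature faster and compromises cross-presentation, even with ER delivery intact.

**What should she measure first?**

She should co-stain both markers with Sec22b, image both cultures identically, and plot their intensities against each cell's leftover Sec22b. If both track Sec22b downward, she cannot yet blame ER delivery alone.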